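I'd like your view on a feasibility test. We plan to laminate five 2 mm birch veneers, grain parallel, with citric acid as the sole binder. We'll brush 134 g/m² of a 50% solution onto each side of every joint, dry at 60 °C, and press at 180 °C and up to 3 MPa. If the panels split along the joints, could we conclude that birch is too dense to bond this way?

Not from that design. You would be judging a new material with an application method borrowed from another kind of adhesive. When the method is itself unproven, a failure could belong to either, and here the binder works unlike most glues, by reacting with the wood's own polymers.

Your borrowed step is brushing both sides. Even poplar, which bonds well with citric acid, delaminates severely when two faces carrying that dose are paired. The cause is unknown, so I can only suspect the same of birch, but you could end up rejecting a usable timber.

Make your main panels with one coated face against one untreated face at every joint, using 134 g/m² of solution on the coated one. Press replicates alongside them with half that amount on each face, and with the full amount on each, keeping drying and pressing identical. That should separate placement from quantity. Include one-face poplar as a check on your process, inspect the cut edges, and test dry shear against 1 N/mm². Suspect the birch itself only if it fails in all three arrangements while the poplar holds.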